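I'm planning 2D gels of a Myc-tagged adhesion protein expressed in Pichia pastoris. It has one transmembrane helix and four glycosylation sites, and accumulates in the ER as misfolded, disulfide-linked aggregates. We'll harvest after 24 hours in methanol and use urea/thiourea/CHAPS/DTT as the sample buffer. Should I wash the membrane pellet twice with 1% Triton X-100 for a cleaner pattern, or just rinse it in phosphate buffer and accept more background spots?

The choice affects more than background, because the material you would be washing away is also what surrounds your target. When misfolded proteins lose the bilayer around them, their aggregates can merge into larger ones, probably through contacts between newly bared hydrophobic helices. A cleaner pellet may then be much harder to dissolve.

Your protein has such a helix, and Triton would remove its lipid. With some single-pass glycoproteins in yeast, this leaves aggregates that resist focusing buffer and need SDS or guanidine with reductant. The evidence is narrow, so for your Pichia construct it is a suspicion. If it holds, you would get a tidy gel with little target on it, and might blame the protein's own insolubility.

Take the phosphate rinse. Drain the membranes and put them straight into 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, starting with 0.5 mL per gram of cells. Mix for an hour at room temperature, then spin at 16,000 × g for 45 minutes at 20°C.

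To settle the question, process one Triton-washed aliquot alongside. Boil both final pellets in 4% SDS with DTT, and blot equal proportions of pellets and supernatants for Myc. If Triton shifts the signal into the pellet, keep every later wash detergent-free.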